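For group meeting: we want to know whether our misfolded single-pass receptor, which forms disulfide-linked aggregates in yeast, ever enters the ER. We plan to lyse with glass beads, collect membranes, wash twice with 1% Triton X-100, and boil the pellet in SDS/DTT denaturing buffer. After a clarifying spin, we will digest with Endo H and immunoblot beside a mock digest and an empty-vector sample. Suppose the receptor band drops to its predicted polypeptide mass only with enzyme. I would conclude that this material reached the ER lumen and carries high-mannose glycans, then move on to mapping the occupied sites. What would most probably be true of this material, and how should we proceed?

What does an Endo H shift require? The protein must carry N-linked glycans that the enzyme can cut. Those are added on the lumenal side of the ER. A drop seen only with enzyme is therefore strong evidence of lumenal exposure.

Could the Triton pellet mislead me? It can contain cytosolic aggregates as well as ER ones, so pelleting says little about location. But the conclusion rests on the glycans, and cytosolic aggregates would not acquire them. Could glycosylation happen after lysis? That is implausible at any scale in a dilute, washed extract.

Could the aggregates resist digestion or vanish in the clarifying spin? Boiling in SDS and DTT should break up disulfide-linked material. Anything still insoluble goes unexamined, but the claim concerns the band that was recovered. Endo H works in ordinary denaturing buffer, and the shift itself shows that it did. Could proteolysis mimic the drop? The boiled mock digest controls for sample proteases, and landing at the predicted mass would be a coincidence. The empty vector establishes the band's identity.

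Does yeast change the reading? In mammalian cells, sensitivity suggests that a protein has not passed through the medial Golgi. Yeast glycans remain sensitive after Golgi extension, so sensitivity cannot establish ER retention. But the claim is only that the receptor reached the lumen. Even later return to the cytosol would leave that true.

I am confident that this material most probably entered the ER, at least with its glycosylated domain, and carries high-mannose N-glycans. I would go ahead with mapping the occupied sites as planned.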